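One nanometer is already too far from a molecular ring for the usual magnetic test, so chemists calculate shielding a tenth as high. For small excited hydrocarbons, one popular method can label a ring antiaromatic while another finds it neutral, although internal diagnostics look healthy. Why is unsettled. Checks made inside one approach cannot reveal what changing it would do.

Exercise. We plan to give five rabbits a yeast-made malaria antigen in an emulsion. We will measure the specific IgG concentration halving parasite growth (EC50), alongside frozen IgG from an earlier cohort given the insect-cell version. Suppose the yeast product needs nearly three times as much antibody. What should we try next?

Solution. The cohort stands where the calculation method stood, and agreement among its rabbits is the reassuring diagnostic. Limited evidence shows unexplained two- to threefold EC50 differences between cohorts given an identical vaccine. Abandoning yeast could therefore sacrifice an equally good product.

Another titration won't settle this, since it uses the same animals' antibodies. Instead, randomize one batch of rabbits among both products and a negative control, repeat the insect-cell regimen, and bleed equally long after the final dose. Judge yeast against that fresh comparator alone. Assay the frozen IgG separately: movement from its original EC50 suggests drift or damage, while a stable value that differs from the fresh comparator suggests cohort or lot.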